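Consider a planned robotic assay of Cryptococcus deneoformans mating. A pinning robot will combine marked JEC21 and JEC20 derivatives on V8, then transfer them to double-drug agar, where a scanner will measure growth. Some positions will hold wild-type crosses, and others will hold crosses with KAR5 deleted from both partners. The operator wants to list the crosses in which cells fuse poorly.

**1. Would weak growth justify listing the kar5 cross?**

No. It yields roughly a third of the normal colonies, yet its tube-joined cells fuse about normally. The scanner sees only growth.

**2. Does that mean the fused cells die?**

They might, but fewer pairs might form instead. The cause is unresolved.

**3. How should the operator decide?**

Label one parent fluorescently and repeat the cross on V8 beside wild type. At 24 hours, score about 100 joined pairs each for signal in both cells. List the cross only if mixing is reduced.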